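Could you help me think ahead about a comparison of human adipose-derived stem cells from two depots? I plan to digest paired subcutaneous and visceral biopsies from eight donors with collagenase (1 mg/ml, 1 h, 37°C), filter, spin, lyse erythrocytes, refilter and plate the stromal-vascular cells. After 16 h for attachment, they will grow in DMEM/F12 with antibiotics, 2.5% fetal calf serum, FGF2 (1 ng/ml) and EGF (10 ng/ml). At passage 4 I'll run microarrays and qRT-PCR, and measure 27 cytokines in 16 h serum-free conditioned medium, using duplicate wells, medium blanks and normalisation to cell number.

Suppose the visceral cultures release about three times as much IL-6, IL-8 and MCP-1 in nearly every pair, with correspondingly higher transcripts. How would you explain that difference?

The detail that matters is passage 4. A fresh stromal-vascular pellet contains macrophages, other leukocytes and endothelial cells, and visceral fat often carries more macrophages, so in newly plated cultures I would wonder who was making these cytokines. However, lymphocytes leave with the medium changes, macrophages barely divide and tend to stay behind at trypsinisation, and endothelial cells compete poorly in low-serum DMEM/F12. Four passages at around 1:3 give roughly a hundredfold expansion, so a nondividing population that began at 10% would end near 0.1% or less. To triple the total output, those cells would each have to secrete on the order of a thousand times as much as the stromal cells, which are themselves good producers of all three cytokines. That is not a plausible explanation.

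I would read your result as a depot difference retained by the cultured cells, with the visceral ones maintaining a more inflammatory secretory programme. Pairing removes donor differences, normalisation accounts for cell number, and the matching transcripts point to increased expression as the source of the extra protein.

Because the difference survives weeks in identical medium, it probably reflects developmental origin or a lasting imprint of the tissue environment, though this experiment won't separate those. IL-6, IL-8 and MCP-1 are all NF-κB targets, so higher basal activity of that pathway is a sensible mechanism to look for in your arrays.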